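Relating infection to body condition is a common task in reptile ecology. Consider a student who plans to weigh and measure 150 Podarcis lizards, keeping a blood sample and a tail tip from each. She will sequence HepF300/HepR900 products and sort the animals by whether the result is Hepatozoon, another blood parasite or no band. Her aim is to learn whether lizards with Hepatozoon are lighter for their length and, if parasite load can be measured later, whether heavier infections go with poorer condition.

Establish every animal's Hepatozoon status by melt-curve qPCR on blood before forming the comparison groups. The sequencing PCR overlooks roughly one in four infections that qPCR detects, and tail tips give about a third fewer positives than blood at the same DNA concentration. Either shortcut puts infected lizards in the comparison group and distorts the estimated difference in condition.

The "another blood parasite" category is also unsafe. A clean read of Schellackia or Lankesterella can come from a host that has Hepatozoon too. How commonly is unclear, since just a few co-infected Podarcis provide the evidence. Label all such animals "eimeriorinid present, Hepatozoon undetermined" until their extracts have been retested.

For the assay, use primers JM4_F/JM5_R and add 2 µl of 10 ng/µl DNA to a 20 µl reaction. Include a blank, a known positive and a plasmid series spanning 5 to 500,000 copies, and set the cutoff at cycle 35. The standard shows where Hepatozoon melts on the instrument in use, which will be near 81°C.

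Next, read the melt curves. An animal is positive if it gives the Hepatozoon peak or sequence, whereas amplification alone may reflect an eimeriorinid. A mixed infection adds a second peak some 1–2.5°C higher, and this should be confirmed by sequencing. Where there is no Hepatozoon peak or sequence and the controls work, record "not detected". Light infections matter in this comparison and can escape a single extract, so test a second one from those animals.

Then regress log mass on log snout–vent length, sex and Hepatozoon status, leaving out any lizards still unresolved. The status coefficient estimates the difference in condition.

Finally, fit a separate model for load among the positives, using log copy number from the standard curve. Both products fluoresce in a mixed sample, which inflates its apparent load. Count co-infected lizards as positive in the first model, and exclude them from the second.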